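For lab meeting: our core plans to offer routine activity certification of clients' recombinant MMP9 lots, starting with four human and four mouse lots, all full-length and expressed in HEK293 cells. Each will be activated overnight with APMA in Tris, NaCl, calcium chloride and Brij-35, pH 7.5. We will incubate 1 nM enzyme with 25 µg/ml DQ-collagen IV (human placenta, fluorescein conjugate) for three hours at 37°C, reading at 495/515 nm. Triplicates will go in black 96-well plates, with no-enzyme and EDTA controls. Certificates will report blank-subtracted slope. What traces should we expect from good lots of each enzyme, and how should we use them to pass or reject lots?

We would like good lots to give a steady rise that flattens as substrate is used, with both controls staying flat. The buffer suits MMP9, Brij-35 limits adsorption, APMA is a standard activator, and the wavelengths suit fluorescein. To reject a lot for a low slope, though, we also need every good enzyme, human or mouse, to cleave this substrate well at 1 nM.

That is doubtful. MMP9 is called a type IV collagenase, but it cuts gelatin far more readily than intact collagen IV helix. Extraction and heavy labelling can leave some of the collagen unfolded, and that fraction may supply most of our signal. At roughly 500 kDa, 25 µg/ml is only about 50 nM collagen, with the readily cleavable portion smaller still. A fully active lot could therefore give a brief rise and an early plateau, or barely leave the blank, depending on the substrate batch. Nor can we assume that the two orthologues attack human collagen equally, since recognition involves domains outside the catalytic site.

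Our controls would not expose this. EDTA shows that a signal is metal dependent, but a dead enzyme and a good enzyme on a poor substrate both resemble the EDTA well. Comparing four lots per species helps little if all four are flat. Co-purified TIMP-1 from HEK293 cells or autolysis overnight could also lower the slope, and we could not distinguish those real losses from poor substrate cleavage.

So we cannot promise a particular trace for either species, and certifying on this slope carries a real risk of rejecting good lots. We should certify on DQ-gelatin instead, where good lots of both should give a clear, EDTA-sensitive rise. We fit only the initial linear portion and set pass limits against a known active reference of the same species, activated alongside the client lots.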